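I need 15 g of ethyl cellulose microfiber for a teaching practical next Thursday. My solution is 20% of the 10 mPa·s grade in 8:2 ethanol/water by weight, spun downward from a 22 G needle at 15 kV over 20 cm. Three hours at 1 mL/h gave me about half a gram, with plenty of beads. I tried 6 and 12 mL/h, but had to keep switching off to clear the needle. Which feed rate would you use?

Spinning quality in this mixture passes through a low point as feed increases and then improves, and your faster trials sit near that low point. I would aim for 100–150 mL/h. Although you might expect a puddle, the jet can form porous, bead-free microfibers with better uniformity than you have now, possibly because losing ethanol solidifies the polymer before it is fully dry. Staying at 1 mL/h would take you about ninety hours.

Keep your solution and geometry, run the fume hood, ground the collector, and make sure the pump does not stall. Collect for ten minutes each at 30, 60, 100, and 150 mL/h. The first two may still spin in bursts. At the upper two, the cone should retreat out of sight as the jet becomes continuous.

The window may shift between rigs, so vacuum-dry, weigh, and image each sample. Take the quickest feed that runs smoothly on repetition and leaves separate fibers without beads. You may need only about an hour of production, but lift the mats gently, as they will be fragile.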